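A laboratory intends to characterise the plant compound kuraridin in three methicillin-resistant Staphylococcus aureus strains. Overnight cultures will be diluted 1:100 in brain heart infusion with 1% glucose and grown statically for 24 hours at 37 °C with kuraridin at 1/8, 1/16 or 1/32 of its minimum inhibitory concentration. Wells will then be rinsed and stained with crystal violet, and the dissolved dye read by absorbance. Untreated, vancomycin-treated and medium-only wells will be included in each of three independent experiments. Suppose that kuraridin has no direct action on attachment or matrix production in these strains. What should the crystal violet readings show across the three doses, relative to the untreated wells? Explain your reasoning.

Crystal violet reports retained cells and matrix, so I'll imagine the readings falling misleadingly while every control behaves, and work backwards. The unseen step would be growth: none of these controls tells me whether kuraridin-treated cultures reached the usual density, and fewer cells could pass for weaker attachment.

How likely is that? Growth would have to remain appreciably depressed after 24 hours. Near half the inhibitory concentration I would worry, but these doses are eight to thirty-two times below it. A 1:100 inoculum needs only about seven doublings to regain overnight density, and rich medium allows that with many hours to spare. A modest delay should therefore have vanished by staining, even allowing for the inhibitory concentration differing somewhat in this medium.

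Could mild stress instead stimulate biofilm? Some antibacterials do this at subinhibitory doses, but nothing here points to it, and glucose is already driving strong biofilm formation.

I expect readings close to the untreated wells, roughly 100%, at all three doses in each strain, with no consistent dose trend. Any slight dip would most likely appear at 1/8. Reading culture turbidity before rinsing would confirm comparable growth, but a substantial, dose-dependent loss of staining is not expected from growth inhibition here.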